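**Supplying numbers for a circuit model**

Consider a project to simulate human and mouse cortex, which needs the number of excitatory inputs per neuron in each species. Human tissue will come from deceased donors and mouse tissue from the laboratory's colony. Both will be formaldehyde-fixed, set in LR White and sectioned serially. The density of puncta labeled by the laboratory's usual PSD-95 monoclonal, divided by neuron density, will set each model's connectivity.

Verify the monoclonal in the donor tissue before any count enters the model. Stain 70 nm series from donors and from reliable mouse blocks together, using the usual clone, an independent PSD-95 antibody and anti-synapsin. Genuine puncta border synapsin and generally occupy two or more sections. Nuclear signal and lipofuscin do not count.

Matching the protocols is not enough. The standard clone K28/43 labels mouse and surgical cortex, yet yields no specific signal in autopsy cortex. A human model built on it would have almost no excitatory connections.

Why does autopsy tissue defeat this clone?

The cause is unknown. Wholesale disappearance of synapses is not the explanation, because some clones from the same immunization still label them.

Retain your clone if the two antibodies agree at synapses in both species, and review preservation and processing if both fail. If only yours fails, screen alternatives on donor sections. K28/37, K28/74 and K28/77 all label autopsy and mouse cortex. Use one for both models, noting that recovery of surgical-tissue densities is unproven.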